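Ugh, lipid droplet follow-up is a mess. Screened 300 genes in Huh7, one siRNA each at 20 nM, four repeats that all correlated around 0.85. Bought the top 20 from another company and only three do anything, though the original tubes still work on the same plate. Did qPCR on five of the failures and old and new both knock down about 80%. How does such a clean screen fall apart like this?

Most of your hits are almost certainly seed off-targets. Bases 2 to 8 of the guide act like a microRNA and repress hundreds of transcripts just as reproducibly as the real target, so 0.85 only shows that each sequence behaves consistently. Equal knockdown with different phenotypes is the giveaway, and three out of 20 is unremarkable with one siRNA per gene.

The quickest proof is to order C911 versions of those five originals, with bases 9 to 11 swapped for their complements. These keep the seed but lose most target knockdown, so a phenotype that persists is off-target. If it disappears, check whether the old and new siRNAs hit different isoforms. Meanwhile, look for shared seeds among your top scorers, though 300 sequences may be too few to show it.

I'd drop the 17 and test the three survivors with a third sequence at 1 to 5 nM, followed by rescue with an siRNA-resistant cDNA, or CRISPRi if rescue is awkward.

Real hits may be buried further down the list. If you need more, rescreen with complex pools such as siPOOLs at 1 to 3 nM, which dilute each seed, or three separate siRNAs per gene at 5 nM, requiring two to agree. For ranking alone, a four-siRNA pool can match the average of its singles in a quarter of the wells. This varies between labs, so first check both formats against another vendor's siRNAs on a subset. Your assay is precise enough that duplicates will do, leaving wells to confirm hits with new sequences.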